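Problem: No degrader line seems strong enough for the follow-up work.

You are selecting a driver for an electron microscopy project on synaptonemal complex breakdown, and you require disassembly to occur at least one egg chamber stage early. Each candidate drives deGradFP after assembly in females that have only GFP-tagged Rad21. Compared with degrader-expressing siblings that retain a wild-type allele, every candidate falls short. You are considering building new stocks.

Likely cause: The reference siblings may be disassembling early too. Destroying tagged subunits already in place can weaken the complex even when one gene copy normally suffices. This can conceal about half the shift and disqualify a useful driver.

Remedy: Replace the baseline before discarding any line.

1. Cross from a parent heterozygous for the degrader to recover tagged-only females lacking it.
2. Reclassify induced tagged/+ siblings as partial loss.
3. Confirm normal assembly, and check that the new baseline matches both uninduced null/+ flies and degrader-expressing flies with only wild-type Rad21.
4. Stage chambers by equatorial size in about 30 ovarioles per genotype, noting when C(3)G turns nucleoplasmic apart from chromatin dots.
5. Run Mann-Whitney tests against the matching degrader-free groups, and apply your one-stage cutoff to the new shifts.

Switching to TEV is unlikely to help, because cleavage can affect heterozygotes as well. Experience varies between laboratories, so verify this diagnosis by comparing tagged/+ flies that have the degrader with those that lack it.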